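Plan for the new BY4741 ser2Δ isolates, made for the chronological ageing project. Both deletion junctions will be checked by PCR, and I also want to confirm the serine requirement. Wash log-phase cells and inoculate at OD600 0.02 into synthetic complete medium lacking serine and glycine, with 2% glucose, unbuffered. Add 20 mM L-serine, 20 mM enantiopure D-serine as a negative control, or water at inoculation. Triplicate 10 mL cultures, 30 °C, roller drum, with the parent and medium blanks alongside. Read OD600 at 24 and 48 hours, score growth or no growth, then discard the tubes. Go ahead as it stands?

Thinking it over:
Could a true ser2Δ strain grow without added serine and mislead me? Deleting the phosphoserine phosphatase cuts the route from glycolysis, but yeast can also make serine from glycine, including glycine derived from glyoxylate. I have left glycine out, and 2% glucose represses the glyoxylate route. A stalled inoculum at OD600 0.02 will hardly consume enough sugar to lift that repression. Washing removes external serine, and a doubling or two on internal reserves would still look nothing like a grown culture.

The D-serine deserves a moment, because it is not inert in yeast and 20 mM may inhibit growth. An empty tube could therefore reflect toxicity as well as failure to substitute for L-serine. That would matter if I were making a claim about stereospecificity, but my question is answered by L-serine against water. The parent in D-serine will reveal any strong inhibition anyway. False rescue is unlikely, since the material is enantiopure and Dsd1 breaks it down to pyruvate and ammonia.

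Might the positive cultures fail instead? The L-serine is generous, and although Cha1 will degrade some, there should be ample for obvious growth. Synthetic complete medium supplies the histidine, leucine, methionine and uracil that BY4741 needs, and the parent would expose a faulty batch. The 48-hour reading also gives a slowly rescued isolate time to declare itself.

Then there is the unbuffered medium. Acidification strongly affects chronological lifespan, so it will matter when I design the ageing experiments. Here, though, the pH falls substantially only after cells have grown, and that growth is all I am scoring. The tubes are discarded at 48 hours, with no survival measurement or later culture depending on them.

I am going ahead as written. I fully expect correct isolates to grow only with L-serine while the parent grows without it, and together with the two junction PCRs that will be sufficient confirmation.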